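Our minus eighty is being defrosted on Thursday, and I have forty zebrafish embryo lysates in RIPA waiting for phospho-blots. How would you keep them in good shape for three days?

Borrow space in another minus eighty. Forty tubes fit in one box, and keeping them frozen is the best protection for phosphorylation. Move them by Wednesday on dry ice, with your name and return date on the box.

If there's no space, these are the alternatives in the order I'd choose them:

- Bury the box in about 10 to 15 kg of dry ice in a thick polystyrene chest, and top it up daily. Keep the chest somewhere ventilated, never airtight or in a cold room. Cap and bag the tubes tightly, since carbon dioxide can acidify samples.
- If they are only for Westerns, thaw them on ice with fresh phosphatase and protease inhibitors, and set aside a few microliters for protein assay. Add reducing Laemmli buffer to 1x, heat at 95°C for five minutes and store at minus twenty. Denaturation inactivates the phosphatases, so this is a good choice if you're blotting soon anyway.
- Moving them still frozen to a manual-defrost minus twenty will probably be fine for three days if they contain phosphatase inhibitors, though labile sites are at more risk. Avoid frost-free freezers, which warm periodically, and the fridge.

Wait until your freezer is holding temperature before moving them back. That can take overnight, so arrange storage for an extra day or two, especially as Thursday's defrost runs into the weekend.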